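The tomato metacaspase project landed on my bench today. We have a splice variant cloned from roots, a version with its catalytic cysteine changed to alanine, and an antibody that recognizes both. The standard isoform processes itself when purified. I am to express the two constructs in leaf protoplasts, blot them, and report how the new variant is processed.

My first instinct is to expect fragments from the wild type and one heavy band from the mutant. But that borrows the behavior of a different isoform in a tube. Protoplasts contain many proteases, and changing the catalytic cysteine leaves their target sites in place. Splicing could also slow self-processing. Unless someone has tested this mutant in these cells, I should sketch both an intact mutant and two nearly identical lanes.

I will transfect empty vector alongside both constructs and harvest them together, keeping any dying material as a separate sample. A portion of each goes directly into denaturing buffer, since ruptured vacuoles could generate fragments during extraction.

The number to report is fragment signal divided by the sum of fragment and full-length signals. Bands lost in the mutant require the metacaspase's activity. If the fraction holds steady, other proteases are the likely cause, although I will not have identified one. An intermediate drop suggests both routes. Only a separate activity assay, preferably substrate cleavage, will justify calling either construct active.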